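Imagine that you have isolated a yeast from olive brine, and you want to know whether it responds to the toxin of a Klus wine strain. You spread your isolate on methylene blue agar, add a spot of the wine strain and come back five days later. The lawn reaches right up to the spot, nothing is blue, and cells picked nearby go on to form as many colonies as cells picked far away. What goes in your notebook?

Most people write "no response," reassured that three tests agree, but those tests all ask whether cells died or stopped growing. A yeast can also respond by changing shape, building a late, white, raised ring that you might mistake for healthy lawn. So far, you can write only "no killing detected; morphology not assessed."

Put the plate back. Nobody knows the timing well, so run a known halo-forming pair as your clock, or try looking every other day for a fortnight.

Next, use the microscope, even if no ring appears. Suspend lawn from beside the spot in buffered saline, decide beforehand what counts as elongated, and divide elongated by normal cells in a counting chamber. Do likewise for distant lawn, across about ten independent replicates.

Finally, repeat this beside a cured wine strain that has lost its satellite RNA and no longer kills. Hungry yeast elongate too, so credit the toxin only if that spot has no halo. We know very few examples of this response, which is why you must check your own isolate.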